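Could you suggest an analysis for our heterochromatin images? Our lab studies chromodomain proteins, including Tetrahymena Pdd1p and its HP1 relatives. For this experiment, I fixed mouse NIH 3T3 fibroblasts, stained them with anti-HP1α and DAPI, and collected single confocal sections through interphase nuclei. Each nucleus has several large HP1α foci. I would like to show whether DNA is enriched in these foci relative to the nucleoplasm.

Your DAPI images are suitable. DAPI can give the wrong direction in the Pdd1p bodies of developing Tetrahymena macronuclei, which look dim despite staining intensely with an anti-DNA antibody. Those bodies call for the antibody, backed by in situ hybridization. Your cells are mouse fibroblasts, however, and their large HP1α foci are chromocenters, where compact DNA is DAPI-bright. You can use the ordinary analysis.

1. Choose unsaturated sections acquired with the same settings.
2. Outline the foci in the HP1α channel, so that DNA brightness does not determine which regions you select.
3. Define nucleoplasm in the same section, excluding foci and nucleoli, and measure background outside the cells.
4. Subtract background from both DAPI means, then divide the focus value by the nucleoplasm value.
5. Average within each nucleus, and summarize across independent cultures.

Expect a ratio above 1, and read it as enrichment. Describe its size as relative DAPI intensity, because mouse major satellite DNA is AT-rich and base composition also contributes to brightness. You need no additional stain for this question.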